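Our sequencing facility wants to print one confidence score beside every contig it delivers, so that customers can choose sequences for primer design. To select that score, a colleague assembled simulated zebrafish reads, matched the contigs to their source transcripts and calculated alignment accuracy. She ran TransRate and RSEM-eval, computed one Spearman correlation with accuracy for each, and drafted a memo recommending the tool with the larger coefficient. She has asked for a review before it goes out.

The memo needs a second comparison before it can support that choice. Both tools allocate shared reads probabilistically, so a correct contig nested in a longer one may receive none and fall to the bottom. Alignment accuracy carries no penalty for being redundant. Enough such rows can reverse which tool appears better.

Please plot each score against accuracy and look for accurate contigs along the bottom. Mark those at TransRate's minimum or with RSEM-eval impact at or below zero. Verify nesting and near-zero read counts for the accurate ones, since misassembly also produces low scores.

Keep your existing correlations, then repeat both after removing every contig marked by either tool. Present the two analyses together with row counts, paired bootstrap intervals for the differences, the marking rules and each tool's marked total. Your original describes the scores customers would receive. The new one describes grading among read-supported contigs, and cannot stand alone because the scores selected its rows.

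Recommend an overall winner if both agree. Otherwise, tell the facility that the choice turns on the bottom-scored contigs.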